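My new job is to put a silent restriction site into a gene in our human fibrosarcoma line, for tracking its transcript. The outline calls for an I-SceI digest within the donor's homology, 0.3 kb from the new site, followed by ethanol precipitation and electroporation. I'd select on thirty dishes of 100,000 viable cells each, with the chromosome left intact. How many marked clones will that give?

What catches my eye is the order. The break is made at the bench, but does its work in the nucleus. Anything unprotected that early has time to decay, so the amount added can overstate the amount available. My linear donor may be chewed up before it finds the gene, though that mechanism hasn't been shown. If I assume that free ends can only help, I'll overestimate the yield and then mistake an empty screen for a stubborn locus.

The sizes have to come from what's known of these cells. Pre-cut donor gives about 35 colonies per dish, so I'd get around a thousand, very likely with none targeted. Circular donor cut after entry gives about 100 per dish, or 3,000 altogether, of which perhaps one to twelve would be targeted. Even then, only about a fifth might keep a marker 0.3 kb from the break.

I'll propose two changes. The cut moves to about 1.2 kb from the marker, where roughly two thirds retain it, though that estimate is thin and says nothing about greater distances. And the donor goes in as a circle, 10 micrograms with about 13 micrograms of nuclear I-SceI expression plasmid in 0.8 mL.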